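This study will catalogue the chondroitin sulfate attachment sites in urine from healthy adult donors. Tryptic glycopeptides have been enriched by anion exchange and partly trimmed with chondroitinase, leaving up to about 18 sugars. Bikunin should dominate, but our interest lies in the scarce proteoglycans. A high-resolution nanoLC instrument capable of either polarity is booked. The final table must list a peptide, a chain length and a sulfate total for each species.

The natural first choice is to alternate polarities, identifying peptides in positive mode and protecting the fragile sulfates in negative mode. We will not do this, because negative scans sequence peptides poorly and take time from our weak precursors. Extensive sulfate loss happens in the collision cell, whereas gently sprayed protonated glycopeptides appear to reach MS1 largely intact.

Each sample will therefore get one positive-mode run at about 1.8 kV, with MS1 at 120,000 resolution and HCD at 30% and 40% energy. Fragments will establish the peptide but will never supply the sulfate count.

From the neutral monoisotopic precursor mass, we will subtract the peptide, other modifications and adducts. The remainder must fit 993.2809 + 379.1115k + 79.9568s, with k extra disaccharides and s sulfates, both integers, and a precursor error within 10 ppm. A fragment 212.0086 Da above the bare peptide will flag phosphate, which mimics sulfate.

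This approach lacks a direct polarity comparison, so bikunin will serve as our control. We expect roughly one sulfate per GalNAc near its linker. A marked shortfall will prompt softer source settings, and counts already collected will be reported as minimums.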